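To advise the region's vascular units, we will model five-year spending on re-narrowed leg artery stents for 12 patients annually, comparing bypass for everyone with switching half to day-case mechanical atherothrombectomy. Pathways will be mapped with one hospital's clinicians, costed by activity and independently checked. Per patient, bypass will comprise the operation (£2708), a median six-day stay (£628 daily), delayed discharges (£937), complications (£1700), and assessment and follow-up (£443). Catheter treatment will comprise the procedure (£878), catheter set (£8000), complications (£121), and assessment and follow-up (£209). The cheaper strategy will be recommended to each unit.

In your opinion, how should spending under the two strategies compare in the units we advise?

Spending should be about equal, and the cheaper strategy could differ between units. Bypass costs £9,556 per patient and catheter treatment £9,208. Switching 30 of 60 patients therefore cuts five-year spending from £573,360 to £562,920, saving £10,440, or 1.8%.

However, that saving depends on one hospital's six-day stay. The £348 margin buys only 0.55 bed-days, so the ranking reverses below roughly 5.4 days. With a plausible five-day stay and other costs unchanged, switching would cost £8,400 more, while longer stays would favour switching. Rerun the model with each unit's mean stay, which reflects spending better than the median, and give units the break-even point instead of one regional recommendation.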